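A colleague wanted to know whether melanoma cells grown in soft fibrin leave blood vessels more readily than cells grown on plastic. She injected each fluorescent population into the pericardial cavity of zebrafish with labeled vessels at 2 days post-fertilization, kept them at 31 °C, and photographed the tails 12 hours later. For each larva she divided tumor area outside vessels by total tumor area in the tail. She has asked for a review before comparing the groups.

Scoring a graft at one time point is routine, and its weakness is that it can blend early expansion with later loss. That matters when the question is growth over several days, especially in yolk, where cells may multiply, idle, or disappear. B16 melanoma there can grow for three days and then fall sharply when the larvae are 5 to 6 days old.

Her larvae, however, were only about two and a half days old when photographed. Twelve hours allows little division, the age of that fall was days away, and the cells were placed outside the yolk. Her ratio measures vessel exit, as she intended, and a daily growth series is unnecessary.

She should proceed with extravasated tail area divided by total tail tumor area, using one value per larva. She can then compare the groups, accounting for injection session, and report the difference with a confidence interval. Graft behavior varies among laboratories, so the ordinary check that her images show intact cells reaching the tail is worthwhile. The analysis stands as designed.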